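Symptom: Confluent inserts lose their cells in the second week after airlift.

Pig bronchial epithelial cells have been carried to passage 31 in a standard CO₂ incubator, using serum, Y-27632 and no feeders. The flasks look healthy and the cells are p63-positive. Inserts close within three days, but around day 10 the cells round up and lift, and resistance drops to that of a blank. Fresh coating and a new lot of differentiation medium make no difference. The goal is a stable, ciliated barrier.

Remedy: Restart from a fresh isolate and carry out the entire expansion at 2% O₂. The likely cause is prolonged growth at ambient oxygen, which leaves proliferation, appearance and routine markers intact while undermining later differentiation. Neither low oxygen nor Y-27632 at the insert stage rescues such a stock.

Room air seems appropriate for airway tissue, but the flasks propagate basal cells, whose natural surroundings may contain less oxygen than the airway surface. The actual mechanism is unknown.

Rebuild the cultures as follows.

1. Set a humidified incubator to 37 °C, 2% O₂ and 5% CO₂, with nitrogen as the balance. Use it from the first plating.
2. Coat flasks with collagen I. Feed with 3:1 DMEM:F12 plus 10% serum, standard cFAD supplements and 10 µM Y-27632. Do not discard cultures for uneven morphology, which lasts until passages 10 to 13. Bank cells at intervals.
3. Plate inserts at 200,000 cells/cm² and give them two to four days to close. Then empty the upper chamber and put differentiation medium in the lower one.
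4. Use ambient oxygen for differentiation and continue Y-27632. Withdrawing it usually leaves late-passage layers with holes and poor resistance.

To confirm the repair, keep test inserts from every donor, at the passage you need, for three weeks or longer, both with and without inhibitor. Subtract blank ohms from sample ohms and multiply by membrane area in cm². Look for continued attachment beyond day 14 and sustained resistance, which can exceed 1,000 Ω·cm². Early confluence proves nothing. Check cilia and mucins with separate stains, allowing for weaker differentiation than at low passage.

Support for this remedy comes from one laboratory, and late cultures are variable. The best oxygen level and the onset of failure remain undefined. Tracheal cells are untested, and human or feeder-supported cultures need their own side-by-side check.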